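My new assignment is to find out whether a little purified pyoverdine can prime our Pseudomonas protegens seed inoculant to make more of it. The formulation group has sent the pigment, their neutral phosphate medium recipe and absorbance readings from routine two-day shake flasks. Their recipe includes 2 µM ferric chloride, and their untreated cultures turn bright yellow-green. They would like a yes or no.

Most people would simply dose the existing medium. But those yellow controls are probably iron-limited already, and pyoverdine delivers iron, so an inducer could look inhibitory. I will add the pigment to iron-free medium first, then freshly dissolved ferrous sulfate to 2 µM. Despite aeration, that can repress background synthesis for two days with no chelator. I will subtract the dose before comparing production, keeping ferric flasks alongside. This is unverified for our species, so undosed ferrous cultures must grow with almost no pigment, or I will titrate the iron until they do.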